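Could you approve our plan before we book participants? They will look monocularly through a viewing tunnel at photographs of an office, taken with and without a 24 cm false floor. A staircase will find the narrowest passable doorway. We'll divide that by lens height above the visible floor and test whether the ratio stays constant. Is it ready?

Your numerator comes from a person, but your denominator comes from a tripod. Whenever a physical value substitutes for a perceived one, any changing gap between them appears as an effect in the ratio.

You are assuming that viewers lose the whole 24 cm. Yet perceived eye level can follow a floor upward, cancelling roughly a quarter to a half of the rise. Your ratio would then increase even if people scaled perfectly to the height they experienced.

Eye level can also sit well above or below the vanishing point. Nobody knows why, and no fixed correction works, so add a final block. With the same posture and photographs, have each person set a line to eye level eight times per scene, alternating top and bottom starts. Multiply the mean screen height above that scene's doorway base by simulated doorway distance over screen distance. Divide critical width by this, and report both ratios, since subjective scaling is still a hypothesis.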